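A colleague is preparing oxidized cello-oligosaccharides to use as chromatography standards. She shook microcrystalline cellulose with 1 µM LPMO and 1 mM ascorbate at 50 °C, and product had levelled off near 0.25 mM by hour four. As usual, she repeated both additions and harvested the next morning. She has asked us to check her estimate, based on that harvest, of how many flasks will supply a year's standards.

Settle the top-up before counting flasks, because her second ascorbate dose may have reduced the harvest. At roughly one ascorbate per cleavage, her soluble product accounts for only a quarter of the first dose. The enzyme may have died with reductant to spare, and extra ascorbate can harm its replacement, probably by generating peroxide. She should divide a stalled batch among enzyme alone, ascorbate alone, both and neither, then compare dilution-corrected gains after about 20 hours. If enzyme alone restarts production and the combination does no better, she should omit the extra ascorbate and calculate from that yield.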